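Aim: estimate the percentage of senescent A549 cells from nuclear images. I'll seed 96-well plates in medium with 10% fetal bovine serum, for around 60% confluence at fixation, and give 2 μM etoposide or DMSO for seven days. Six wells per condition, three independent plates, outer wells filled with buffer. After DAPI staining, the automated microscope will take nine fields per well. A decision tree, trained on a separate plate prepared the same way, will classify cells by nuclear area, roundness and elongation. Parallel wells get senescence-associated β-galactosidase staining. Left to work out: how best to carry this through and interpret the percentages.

The main practical question is density. Crowded A549 cells can have smaller, distorted nuclei and can stain for β-galactosidase without being senescent. That would matter if controls spent days overgrown, but the plan targets 60% confluence at fixation and trains on a plate prepared the same way. Residual local crowding should have a small effect beside the nuclear enlargement caused by a week of etoposide.

Meeting that target requires separate seeding densities. With a doubling time of roughly a day, controls could expand about a hundredfold, whereas treated cells soon arrest. Rough starting points are 200 to 400 cells per control well and 3,000 to 6,000 per treated well, adjusted in a pilot. Controls will grow as patches, so the nine fields should be spread over fixed positions and segmentation checked where nuclei touch. Both conditions should have matched DMSO and the same medium changes.

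A second consideration is the meaning of the training labels. If they come from treatment, the tree learns the etoposide-associated nuclear phenotype. This is a reasonable proxy when most treated cells are senescent and few controls are, which the parallel staining will check.

The plan can go ahead as designed. Train on balanced classes, exclude debris and nuclei cut by the image edge, retain the large nuclei of interest, and freeze the settings before analysing the experimental plates. Pool the nine fields into one percentage per well, average the six wells, and compare conditions across the three plates. Expect a large majority of treated cells and a small minority of controls to be classified as senescent, broadly matching β-galactosidase. Report this as the percentage of attached cells with senescent nuclear morphology, alongside cell counts and staining results. The control percentage includes both spontaneous senescence and classification error, and agreement between parallel wells validates the population estimate rather than individual calls.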